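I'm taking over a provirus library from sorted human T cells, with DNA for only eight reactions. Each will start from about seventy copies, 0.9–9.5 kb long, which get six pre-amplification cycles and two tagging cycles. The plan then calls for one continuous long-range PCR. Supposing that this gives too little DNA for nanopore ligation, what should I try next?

Any rescue that adds cycles invites me to take a guessed per-step handicap and multiply it all the way to the end. Forecasts of that kind look exact, but they inflate the error in the guess, and they treat the arrangement of the steps as irrelevant.

Here I'd assign the longest provirus a lower gain, find it outnumbered thousands to one by cycle forty, and decide that I must sort by size first. With eight reactions, I can't afford separation losses on the strength of that sum. It is far too pessimistic for amplification interrupted by cleanups, probably because long templates keep copying when reagents are replaced and primer artifacts removed.

So the next attempt will be four rounds of ten cycles. The evidence is limited, but this schedule gives library quantities while preserving products from 0.7 to 10 kb. I'll start with all the tagged material from one reaction, using universal primers and LongAmp Taq with ten minutes of extension at 65°C. Between rounds I'll clean with 1.0× beads, elute in 30 µl and move 10 µl into new mix. I'll look for bands up to full length before committing the remaining DNA.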